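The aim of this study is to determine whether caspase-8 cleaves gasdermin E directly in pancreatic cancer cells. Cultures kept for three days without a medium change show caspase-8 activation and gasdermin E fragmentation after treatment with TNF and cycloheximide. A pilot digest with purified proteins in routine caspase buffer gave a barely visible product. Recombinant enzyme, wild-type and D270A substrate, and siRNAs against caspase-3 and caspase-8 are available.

Most investigators would first increase enzyme dose and incubation time, but neutral buffer may misrepresent cells in spent medium. On limited evidence, caspase-8 cleavage of gasdermin E rises markedly at pH 6.5 and apparently bypasses caspase-3 in acidified cells.

We will therefore begin at pH 7.4, 7.0 and 6.5, incubating 2 µM substrate with and without 100 nM enzyme for 0, 30 and 120 minutes. D270A will verify the site. Since caspase-3 also targets Asp270, separate knockdowns will assign responsibility. We will judge directness at the intracellular pH measured during treatment.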